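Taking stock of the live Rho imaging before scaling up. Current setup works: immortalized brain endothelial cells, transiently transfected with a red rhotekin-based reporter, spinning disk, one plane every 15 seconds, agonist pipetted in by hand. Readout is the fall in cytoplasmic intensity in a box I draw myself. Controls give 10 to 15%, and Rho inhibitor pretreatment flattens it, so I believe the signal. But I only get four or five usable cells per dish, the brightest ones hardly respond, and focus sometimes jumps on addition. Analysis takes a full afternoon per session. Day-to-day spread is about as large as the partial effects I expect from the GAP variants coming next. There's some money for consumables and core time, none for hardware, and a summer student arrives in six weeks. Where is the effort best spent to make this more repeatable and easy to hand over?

Make a stable reporter line. Start lentiviral transduction now and spend most of the core time sorting a low-to-moderate expressing pool, since excess reporter masks translocation. That should improve both yield and spread. Freeze plenty of early vials and recheck the inhibitor control.

While it expands, script the analysis with Cellpose or Fiji, using eroded cell masks, background subtraction, baseline normalization and fixed brightness limits. Validate it on your existing movies.

For the focus jumps, add prewarmed agonist by syringe through tubing taped to the stage, with focus lock if available.

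If your GAP is adhesion-associated, like DLC1, cytoplasmic depletion might miss inhibition confined to the basal membrane. Compare wild-type with GAP-dead first, and try TIRF at the core if they barely separate.

Standardize confluence, passage and starvation, and run controls daily, comparing variants within each day at matched GAP expression. Have the student begin with three control days, which tests your written protocol and shows how many replicates you'll need.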